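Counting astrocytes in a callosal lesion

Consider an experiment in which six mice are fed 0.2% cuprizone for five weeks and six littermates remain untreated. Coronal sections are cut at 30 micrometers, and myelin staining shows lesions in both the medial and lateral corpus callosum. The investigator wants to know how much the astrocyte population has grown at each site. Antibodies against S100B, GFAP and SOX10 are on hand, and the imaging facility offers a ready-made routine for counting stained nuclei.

Immunostaining produces a count of cells expressing a protein, and astrocytes differ in which proteins they express. S100B suits a nuclear counting routine and marks almost every GFAP-positive cell at the demyelinating midline. Laterally, however, a third or more may lack it, in healthy and lesioned tissue alike. A shift in that fraction can exaggerate or conceal population growth.

Let coverage decide the marker. Begin with GFAP for lateral lesions and S100B with SOX10 exclusion for the midline. Because the supporting evidence is limited, verify both choices by combining all three antibodies with DAPI in each group. At fixed positions, count SOX10-negative cells and calculate:

Coverage = cells positive for the candidate marker / cells positive for GFAP, S100B or both.

This is an upper limit, and it should be high and comparable across groups. Score GFAP in a three-dimensional shell around each nucleus, requiring continuity with a soma or its processes, and check against blinded manual counts. Report marker-positive astrocytes separately for each site. Since reactivity raises GFAP, confirm apparent growth with an independent marker.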